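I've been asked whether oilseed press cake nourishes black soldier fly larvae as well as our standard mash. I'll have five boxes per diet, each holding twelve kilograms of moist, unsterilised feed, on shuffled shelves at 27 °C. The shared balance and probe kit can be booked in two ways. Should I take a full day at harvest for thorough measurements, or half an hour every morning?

The full day would describe two changing systems only at their finish. When each follows its own schedule, an early gap can close or even flip, and careful measurement afterwards won't recover it.

I remember that low oxygen suppresses interferon production by natural killer cells in mixed blood cultures at day three. By a week the difference reverses, probably because the controls divide and lose output. The comparison group moves too.

So might mine. The cake could heat early and be cooling just as the mash warms with its growing larvae. I'd see similar temperatures and blame small larvae on poor nutrition. I can't predict whether this cake will do that, or how much weight it would cost.

I'll book the mornings, because self-heating can separate diets by more than 20 °C and leave almost no difference at harvest. From setup, I'll record core temperature in all ten boxes and weigh a larval sample from each. Then I'll compare the height, timing and duration of the peaks against growth. Unless the curves stay similar throughout, I won't attribute a weight gap to nutrition alone.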